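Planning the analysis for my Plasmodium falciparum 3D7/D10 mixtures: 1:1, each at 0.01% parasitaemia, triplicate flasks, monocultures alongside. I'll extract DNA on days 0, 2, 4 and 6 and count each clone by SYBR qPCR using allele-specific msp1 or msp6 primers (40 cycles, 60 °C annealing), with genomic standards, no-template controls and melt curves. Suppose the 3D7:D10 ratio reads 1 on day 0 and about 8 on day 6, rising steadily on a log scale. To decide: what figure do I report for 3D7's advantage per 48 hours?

Six days span three 48-hour cycles, so the ratio changes by 8^(1/3) = 2 per cycle. Could primer bias produce this? A constant difference in detecting the alleles cancels from the fold change, and the genomic standards correct for unequal efficiency. Cross-amplification would show in the monocultures and would have to reach several per cent to matter at 8:1, far above the usual level for such divergent alleles. Neither is a plausible source of a steady rise.

I'll fit ln(ratio) against cycle number for each flask and take the uncertainty from the three slopes. **I'll report a twofold advantage for 3D7 per 48 hours**, equivalent to a natural-log slope of 0.69 per cycle.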